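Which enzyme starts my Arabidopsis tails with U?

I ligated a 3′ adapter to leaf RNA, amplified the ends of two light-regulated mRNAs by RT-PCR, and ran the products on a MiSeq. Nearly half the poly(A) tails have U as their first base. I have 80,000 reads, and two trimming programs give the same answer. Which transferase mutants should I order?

Best answer: Hold the order. Ligation-PCR amplicons can show U rivaling A at that position when other methods find little, and both programs inherited whatever bias your library has. Make ribodepleted, randomly primed RNA-seq libraries from matching leaves. For each mRNA, find reads crossing the genome-checked UTR junction, and divide U counts by the tails reaching each position. Compare frequency and location with your amplicons. A few dozen reads can separate half from a few percent. Pursue enzymes if the peak recurs. Otherwise, report it as a possibly technical amplicon observation.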